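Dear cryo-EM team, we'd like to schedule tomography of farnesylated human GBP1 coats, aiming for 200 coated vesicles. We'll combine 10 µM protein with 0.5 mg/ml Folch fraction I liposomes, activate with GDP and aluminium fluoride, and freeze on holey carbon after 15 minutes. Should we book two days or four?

Disassembly before freezing is the usual concern, but your aluminium fluoride holds the protein activated.

The booking depends more on what fraction assembles where you intend. A protein able to bury its anchor in its own polymers may leave membranes empty, and then extra imaging buys little. You could spend four days with us recording GBP1 that lies between your vesicles.

Folch fraction I can give just that, mostly free discs and striped stacks. Raising its charge with phosphatidylserine or PI(4,5)P2 is no cure, whereas brain polar lipid extract or Folch with 25% cholesterol permits binding. The difference is unexplained and reports from other labs are mixed, so please run a pilot.

Compare your Folch with polar extract and a liposome-free reaction. Measure protein-to-lipid FRET before and after activation, then dilute tenfold for negative stain. Look for a fringe about 28 nm thick, and don't count the roughly 59 nm discs as small coated vesicles. Once FRET and images agree, send us the number of coated vesicles per field and we'll calculate the days.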